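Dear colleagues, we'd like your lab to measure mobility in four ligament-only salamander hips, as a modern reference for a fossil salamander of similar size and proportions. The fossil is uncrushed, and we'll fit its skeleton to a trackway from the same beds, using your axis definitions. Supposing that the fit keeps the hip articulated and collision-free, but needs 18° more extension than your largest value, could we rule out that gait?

Distortion during burial is the first thing most readers would question, but your fossil is uncrushed.

The weaker link is using a few dead representatives to define what a living animal could never do. Their measured limits may not even contain their own species' behaviour, since individuals vary and testing may stop short. Any such shortfall is passed on to whatever they stand in for.

Our four hips could thus make you reject a workable gait, and perhaps the true trackmaker with it.

Modern salamanders could fail your test themselves. Their ordinary walk can involve about 20° more hip extension than ligament-only specimens reach, and those specimens can be over 40° apart. The evidence is limited, with no established cause, and it supplies no fixed tolerance for fossils. Still, 18° alone would not rule out your reconstruction.

We'll send each hip's endpoints, so that you can report the excess beside the spread and describe the gait as unconfirmed. For a stronger test, obtain biplanar X-ray poses from living salamanders over whole strides, apply those to the fossil bones, and see whether they articulate and fit the tracks.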